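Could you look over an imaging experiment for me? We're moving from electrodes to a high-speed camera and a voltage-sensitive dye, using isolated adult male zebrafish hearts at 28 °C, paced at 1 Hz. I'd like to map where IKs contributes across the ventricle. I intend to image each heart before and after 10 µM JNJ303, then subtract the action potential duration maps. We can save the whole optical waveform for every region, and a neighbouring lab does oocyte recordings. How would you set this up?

Change the blocker first, because your subtraction would map JNJ303's effect without identifying its current. At 10 µM it prolongs the zebrafish ventricular action potential while barely blocking expressed zebrafish Kv7.1/KCNE1. The human channel is at least a thousand times more sensitive. My best guess is an unidentified second target, with sensitive, KCNE1-poor native channels a less likely alternative. A camera inherits this problem just as an electrode does.

Here is what I would do.

1. Fix your regions in advance. For each, extract duration at 25% and 80% repolarization (APD25 and APD80), and estimate phase 3 as APD80 minus APD25.
2. Block IKr with 10 µM E4031 for 30 minutes, then acquire new baseline maps.
3. Keep E4031 in the bath and add 100 µM chromanol 293B, which does block the zebrafish channel. Image after 10, 20 and 30 minutes.
4. Image E4031-only and chromanol-only hearts on the same schedule, with the same light exposure.
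5. Express each APD80 change as a percentage of the baseline just before chromanol. Compare hearts with and without E4031 at matching times, using the E4031-only group to reveal drift.
6. Look at when the delay arises. Chromanol lengthens phase 3, while JNJ303 delays the early part. Lateness is insufficient by itself, since IKr block also produces it.
7. Ask your neighbours to clamp oocytes injected with 50 ng of zebrafish cRNA, with KCNQ1 alone and at 3:1 by weight with KCNE1. Have them cover 0.01 to 100 µM and confirm block at your bath concentration.

Expect a small chromanol response that roughly doubles under E4031. The statistical case for that growth is unsettled, so use it as supporting evidence. An unresponsive region may still have IKs.

Attribute a regional response to IKs where growth under E4031, a phase 3 delay and the oocyte result agree. Label everything else simply as drug-induced prolongation.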